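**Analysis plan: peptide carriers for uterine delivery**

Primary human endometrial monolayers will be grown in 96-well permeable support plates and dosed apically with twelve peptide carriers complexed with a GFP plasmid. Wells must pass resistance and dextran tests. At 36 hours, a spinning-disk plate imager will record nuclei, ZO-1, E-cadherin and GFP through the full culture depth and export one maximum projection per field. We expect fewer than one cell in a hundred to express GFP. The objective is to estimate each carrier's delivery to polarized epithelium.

Every GFP-positive cell will be located in XZ and YZ views of the raw stacks. Projections merge the epithelium with unpolarized cells lying on it, which barrier tests miss and which can dominate rare signals. Cells sharing the sheet's nuclear layer and junctional belt will be classed as integrated, and those above it reported separately. The endpoint will be 100 × integrated positives / all integrated cells. Because transfected cells might be expelled, overlying positives will be labeled artifacts only after untreated wells, earlier plates and apical rinses have been examined for evidence of extrusion.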